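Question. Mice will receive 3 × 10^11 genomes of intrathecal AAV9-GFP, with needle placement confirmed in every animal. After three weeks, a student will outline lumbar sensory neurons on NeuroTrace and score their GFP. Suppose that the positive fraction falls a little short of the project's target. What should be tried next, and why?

Model answer. Misplaced injections are an unlikely explanation, since placement is confirmed.

The count, however, admits only cells that keep a marker, and the cells most changed by a treatment may not keep it. Similarly, after developmental loss of the actin regulator Arp2/3, some brain immune cells lose much of the surface protein used to select them, though nobody knows why. Here, losing strongly transduced neurons would deepen the shortfall and invite a higher, possibly more harmful dose.

The student should first re-examine the sections. This treatment leaves some intensely GFP-positive neurons without NeuroTrace and replaces some neurons with satellite cell nodules. Unoutlined green cells with neuronal shape and a nucleus should be added to both the positives and the total, although they may be few. Adjacent hematoxylin and eosin sections should be graded blind, and nodules should count against raising the dose.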